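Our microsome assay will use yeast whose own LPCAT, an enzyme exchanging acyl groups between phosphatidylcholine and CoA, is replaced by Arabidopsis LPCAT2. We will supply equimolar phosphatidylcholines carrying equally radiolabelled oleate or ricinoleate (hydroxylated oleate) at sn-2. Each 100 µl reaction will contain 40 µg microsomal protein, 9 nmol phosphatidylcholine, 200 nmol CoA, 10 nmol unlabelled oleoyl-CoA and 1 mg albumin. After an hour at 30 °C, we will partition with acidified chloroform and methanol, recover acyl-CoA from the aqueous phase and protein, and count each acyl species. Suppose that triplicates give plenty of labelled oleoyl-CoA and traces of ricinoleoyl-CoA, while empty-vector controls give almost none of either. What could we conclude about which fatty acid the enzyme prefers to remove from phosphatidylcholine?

The labelled acyl-CoA present after an hour is what the enzyme released minus whatever was subsequently consumed or lost, so the comparison depends on both products surviving equally well.

Background transfer is not a serious concern, since the empty vector gives almost nothing. Nor is a shortage of acceptor, because 200 nmol of CoA exceeds your added phosphatidylcholine more than twentyfold. Extraction could introduce some bias, but a hydroxyl group makes ricinoleoyl-CoA more polar, which should favour the aqueous phase you collect. That is unlikely to turn a major product into a trace.

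Survival during the incubation is more troubling. Yeast microsomes contain thioesterases and other acyltransferases, which need not treat the two products alike. Labelled oleoyl-CoA joins a 10 nmol unlabelled pool and binds albumin, which shelters it. The more polar ricinoleoyl-CoA may be less sheltered or be a better substrate for hydrolysis. Once cleaved, it yields free ricinoleic acid, which is protonated on acidification and enters the chloroform you are not counting. Without added ATP, little would be reactivated. If the enzyme released three times as much ricinoleate as oleate, but only 2% survived against 80% for oleate, you would see about thirteen times more oleoyl-CoA despite the opposite preference. The empty vector cannot expose this, because it makes almost no labelled acyl-CoA to destroy.

You could therefore conclude that LPCAT2 transfers oleate from phosphatidylcholine to CoA, but not that it prefers oleate. I consider selective loss of ricinoleoyl-CoA a substantial risk, although these counts cannot establish that it occurred. Separate and count the chloroform lipids over a short time course, adding the LPCAT2-dependent free fatty acid and other downstream products to each acyl-CoA total. Also carry each labelled acyl-CoA through the same incubation and extraction with empty-vector microsomes to measure its survival. Until that label is accounted for, the preference remains open, and it could even be for ricinoleate.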